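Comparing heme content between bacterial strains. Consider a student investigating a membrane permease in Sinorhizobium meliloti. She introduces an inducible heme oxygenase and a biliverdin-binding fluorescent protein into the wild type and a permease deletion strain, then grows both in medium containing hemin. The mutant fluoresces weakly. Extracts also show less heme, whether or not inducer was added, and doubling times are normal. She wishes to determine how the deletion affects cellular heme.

A sensor that consumes heme can change the quantity it reports, and the change need not be equal in different genotypes. Because inducible promoters leak, this applies to uninduced cultures as well. Normal growth does not exclude such a disturbance, and chemical agreement shows only that the sensor correctly describes the cells containing it. A mutant can pass all of the student's checks and yet hold more heme than wild type when neither has the sensor.

The decisive measurement is therefore made on cells lacking the construct.

1. Prepare each genotype with induced sensor, with uninduced sensor, and with empty vector or no plasmid. Grow biological replicates in parallel, with a common medium, hemin concentration and harvest time.
2. Determine heme chemically in every culture and express it per unit biomass.
3. Form the ratio R = mutant heme / wild-type heme within each condition. Only the sensor-free ratio estimates the effect of the deletion itself.
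4. Calculate the interaction, I = log(R with sensor) − log(R without sensor), and obtain its confidence interval from the replicates. When I clearly differs from zero, the effect depends on the construct. Agreement between induced and uninduced ratios is no substitute for this test.
5. Probe a blot of uninduced cells for tagged oxygenase to look for leakage.
6. Verify the sensor-free result with both pyridine hemochrome and porphyrin fluorescence assays. The latter converts heme to fluorescent porphyrin by removing iron, so an unheated blank must be subtracted to account for preexisting protoporphyrin. Persistent disagreement is reported as unresolved.

Many mutants may keep their direction, and the sensor remains useful for screening. Evidence for reversal is limited, its frequency is unknown, and leakage is a plausible but unproven explanation. Each species needs its own check. Until the student completes hers, her conclusion applies only to cells carrying the sensor.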